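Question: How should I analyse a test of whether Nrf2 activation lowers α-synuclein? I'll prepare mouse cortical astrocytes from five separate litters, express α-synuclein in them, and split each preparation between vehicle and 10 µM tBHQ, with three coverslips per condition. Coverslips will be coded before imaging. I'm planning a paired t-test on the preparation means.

Best answer: Pseudoreplication is the usual complaint, but averaging within independent preparations takes care of it. The other thing to consider is that you are eliciting protection with a reactive compound, whose damage could hide the benefit from any statistical test. That requires cells vulnerable enough for the harm to rival the help. Cortical neurons may be such a case: even with Nrf2 de-repressed, tBHQ can induce its targets without reducing α-synuclein, possibly owing to oxidative stress. For them, comparing Jun induction at equal activation leads to nanomolar CDDO-TFEA.

Your cells, though, are astrocytes. They need no de-repression, and they do lower α-synuclein in response to 10 µM tBHQ, so go ahead with it. Average the three coverslips in each condition, run the paired test on the five pairs, and report the mean difference with its confidence interval.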